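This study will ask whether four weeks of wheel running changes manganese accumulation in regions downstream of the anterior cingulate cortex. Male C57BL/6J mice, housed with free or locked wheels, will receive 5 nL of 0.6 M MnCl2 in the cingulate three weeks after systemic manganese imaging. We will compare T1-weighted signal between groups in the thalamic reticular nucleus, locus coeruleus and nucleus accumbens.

**Acquisition.** We will scan before injection and at 30 min, 6 h and 24 h. The reticular nucleus and locus coeruleus enhance by 6 h and then fade while the ipsilateral accumbens keeps gaining, so a 24 h endpoint alone could miss an early group difference. This schedule is workable, though not shown to be optimal, and will not locate peaks.

**Outcomes.** In aligned, intensity-normalized images, we will average a 0.3 mm cube in each target on each side and divide by its 30 min value. Groups will be compared at both delayed times. Enhanced volume will be reported separately, since it can hold while intensity falls.

**Route.** Early locus coeruleus signal may reflect leakage into cerebrospinal fluid. In unsmoothed images from every scan, we will compare the target, fourth ventricle and lining without known input with pre-injection values. Fluid and lining samples will avoid the target, and a distant non-target region will gauge scatter. A rise confined to the target makes leakage less likely without explaining the fading. If fluid or lining also rises, we will report the route as unresolved.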